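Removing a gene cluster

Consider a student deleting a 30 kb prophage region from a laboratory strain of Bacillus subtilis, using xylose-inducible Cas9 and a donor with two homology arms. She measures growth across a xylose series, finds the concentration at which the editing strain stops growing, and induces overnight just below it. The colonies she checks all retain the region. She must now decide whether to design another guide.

She should first try the same guide with a short, strong induction. A growth curve measures tolerance of continuous Cas9 expression, whereas editing requires only that cells survive a brief exposure. Weaker guides probably need more Cas9 than mild induction supplies.

Cells are grown without inducer, washed, exposed for one generation to roughly five times the growth-arresting concentration, and plated without inducer. The dose must remain below the Cas9-free parent's limit. The benefit is not established across species, so a mildly induced control is needed. No gain is expected from an already saturated promoter.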